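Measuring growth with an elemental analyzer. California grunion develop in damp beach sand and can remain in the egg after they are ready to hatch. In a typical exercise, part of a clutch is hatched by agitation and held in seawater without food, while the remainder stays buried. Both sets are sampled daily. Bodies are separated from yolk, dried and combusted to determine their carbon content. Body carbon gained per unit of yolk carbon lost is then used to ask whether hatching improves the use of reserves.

The analyzer cannot tell yolk carbon from swallowed carbon. Hatchlings may take in microbes and debris that enclosed siblings cannot reach, raising their apparent efficiency. Before combustion, examine both sets under a dissecting microscope and record yolk, foreign gut material and feces separately. Compare conversion only at ages before ingestion starts, because removing a meal leaves behind any tissue made from it. For differences arising later, name feeding alongside yolk use as a possible cause. The evidence for this precaution is slim and comes from frogs, so let your own specimens show whether it applies.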